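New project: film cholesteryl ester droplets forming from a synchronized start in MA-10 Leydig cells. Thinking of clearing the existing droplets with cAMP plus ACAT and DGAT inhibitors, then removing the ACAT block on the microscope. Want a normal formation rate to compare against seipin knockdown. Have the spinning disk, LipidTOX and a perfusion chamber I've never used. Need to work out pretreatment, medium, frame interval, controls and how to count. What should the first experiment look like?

I'll start with a control-cell pilot to see whether release gives anything like a normal rate. Cholesterol builds up around ACAT within minutes of inhibition, so washout tends to drive a burst of esterification that could inflate droplet formation. In MA-10 cells, cAMP-driven steroidogenesis could drain that supply, so this needs checking.

For clearing, I'll try 1 mM dibutyryl cAMP with a reversible ACAT inhibitor and both DGAT1 and DGAT2 inhibitors in lipoprotein-deficient medium, checking at 6 and 16 hours. Then I'll allow two hours without cAMP, keeping the inhibitors. I'll use K-604 because it washes out, though recovery can take about an hour and blur the start.

I'll release into phenol red-free medium at 37 °C with HEPES, 0.2% BSA, DGAT inhibitors and 1:1000 LipidTOX, with or without 50 µg/mL LDL. Three warm manual exchanges in glass-bottom wells will do while I practice perfusion separately with dye. Stacks every two minutes for three hours, at 0.5 µm spacing, are a reasonable start.

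My controls will be continued ACAT block, never-blocked cells given the same LDL, and an endpoint-only field for phototoxicity. Total cholesterol can miss a local buildup, but parallel labeled oleate pulses will show whether esterification overshoots the never-blocked rate. If so, I'll clear without the ACAT inhibitor and start formation by adding cholesterol.

I'll count in 3D with one fixed threshold, recording lag, new droplets per cell per hour and size in about 30 cells. For seipin knockdown, I'll add total droplet intensity, since tiny droplets may escape counting, and compare three independent experiments.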